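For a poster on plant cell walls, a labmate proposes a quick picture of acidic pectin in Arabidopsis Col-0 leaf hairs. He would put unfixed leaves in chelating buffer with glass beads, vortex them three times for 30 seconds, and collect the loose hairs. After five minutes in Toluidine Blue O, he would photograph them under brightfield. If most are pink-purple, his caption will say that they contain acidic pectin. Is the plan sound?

Run it as proposed, with the five-minute stain. That is long enough to turn most Col-0 trichomes pink-purple after three 30-second bursts of vortexing, and the colour indicates acidic pectin.

A short stain becomes misleading when these hairs are released by gentle stirring for 60 to 90 minutes. Most then look clear or faint at five minutes despite having pectin, and the stain should be extended to at least an hour. His hairs will all be vortexed, and there is no stirred sample in the picture, so that delay has no bearing on his result.

He can mix 20 µL of suspension with 20 µL of dye, with 0.02% (w/v) in water as a conventional choice, and keep it dark at room temperature for the five minutes. He should choose a representative field and need not worry about a few pale hairs, since the expectation is that most will colour. The caption should give the release method and staining time. With those details added, he can take the photograph and print the poster.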